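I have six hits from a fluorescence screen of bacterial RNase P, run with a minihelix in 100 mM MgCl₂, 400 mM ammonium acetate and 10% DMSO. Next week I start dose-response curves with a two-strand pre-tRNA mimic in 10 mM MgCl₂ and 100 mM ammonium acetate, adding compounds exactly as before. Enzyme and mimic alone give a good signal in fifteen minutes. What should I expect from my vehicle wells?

Expect much slower cleavage, possibly too little to measure. RNase P can withstand 30% DMSO with a minihelix in high magnesium and salt, yet only about 2% under conditions like your new ones. Limits vary between assays, so test 0, 0.5, 1, 2, 5 and 10% DMSO with the mimic in its own buffer. Accept levels where the initial rate stays close to the solvent-free rate. If your doses need more, dissolve fresh solid in PEG 200, aiming for 10% final. Check solubility and repeat the titration with PEG before running curves.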